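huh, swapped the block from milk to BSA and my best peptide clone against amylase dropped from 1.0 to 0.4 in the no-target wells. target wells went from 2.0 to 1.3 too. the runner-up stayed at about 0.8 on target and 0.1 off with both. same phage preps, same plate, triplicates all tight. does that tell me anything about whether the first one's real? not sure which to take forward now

The first clone is probably a real binder with some stickiness on top. Subtract the background and it gives 1.0 in milk and 0.9 in BSA, so the amylase-dependent signal barely moved. Most of what you lost was likely binding to something in milk. The remaining 0.4 could be binding to BSA or plastic, or simply a more concentrated phage prep.

I'd take both forward, with the runner-up as the lead if you can only have one. Its net signal is nearly as good at 0.7, and it is eightfold over background in either blocker, against about threefold at best for the first. The higher raw reading needn't mean tighter binding, because it also depends on titre and display level.

Competition with soluble amylase is the quickest way to settle it. Match the titres, run a threefold dilution series in BSA with 0.05% Tween, and pick a dilution where the signal is still rising. Preincubate each clone for an hour with amylase from about 10 nM to 10 µM, alongside buffer alone and an unrelated protein, then transfer to target and no-target wells for 15 to 30 minutes. Include insert-free phage as the baseline. TBS with 1 mM calcium chloride is a good buffer if this is an alpha-amylase, since most need calcium for stability.

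For a real binder, amylase should pull the target signal down towards that clone's own background, while the unrelated protein does nothing. If neither protein competes, it may be weak or recognise only plastic-adsorbed enzyme, so try biotinylated amylase captured on streptavidin, with a streptavidin-only control, before giving up on it. If both compete, the clone is generally sticky and I'd drop it, unless it is a hydrophobic peptide on an antibody phagemid's long tagged linker. That combination may itself cause background, so in that case first retest it with just three alanines between peptide and pIII.

If both clones pass, order both as synthetic peptides and rank them off the phage. In any further panning, alternate blockers between rounds so that milk binders don't accumulate.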